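"Two methods sickened the flies, so the gene is essential" is a tempting misreading. RNA interference and CRISPR in body tissues can both harm flies even when inherited null mutants thrive. The explanation may be that unrelated side effects converge on sickness, which is all that either experiment scores.

Whenever tests can be fooled in the same way, their agreement overstates the evidence.

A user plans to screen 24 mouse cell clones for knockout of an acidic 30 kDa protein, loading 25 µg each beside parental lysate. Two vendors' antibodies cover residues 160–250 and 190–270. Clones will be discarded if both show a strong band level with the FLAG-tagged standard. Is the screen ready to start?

Here both verdicts rest on recognising one stretch of sequence. As sickness need not mean loss of the fly's gene, a shared band need not mean survival of the target. An off-target bound by both antibodies would persist in every clone, and successful knockouts would be thrown away.

We would change the discard rule. Overlapping antibodies can agree on a strong, irrelevant band, and FLAG can slow the standard enough to sit beside it. The real protein may be fainter and lower. Keep the clones, sequence the edited locus, and use untagged protein as the position reference. Add an N-terminal antibody and compare every candidate band between parental cells and clones with all alleles disrupted. Screen on the band that disappears with all three antibodies and matches the untagged reference.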